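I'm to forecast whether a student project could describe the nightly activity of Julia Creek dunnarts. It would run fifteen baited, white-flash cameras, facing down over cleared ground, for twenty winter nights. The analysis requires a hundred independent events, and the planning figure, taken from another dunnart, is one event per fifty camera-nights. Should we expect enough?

The rate belongs to a different animal, and a borrowed figure makes the newcomer look like its source. This species can largely escape such cameras while other small mammals show up readily. Reports are mixed, so anyone interpreting a blank survey should check its own rate with that method at occupied sites.

For the borrowing to mislead me, though, the error must be able to change my answer. Fifteen cameras for twenty nights give 300 camera-nights, which means six events at the planning rate. The student needs a hundred. If this dunnart is harder to photograph than its relative, six becomes fewer, and no remains no.

The ordinary multiplication is therefore enough, and I don't need a calibration survey. I'll reply that the project should expect a handful of events at best, far too few for the analysis.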